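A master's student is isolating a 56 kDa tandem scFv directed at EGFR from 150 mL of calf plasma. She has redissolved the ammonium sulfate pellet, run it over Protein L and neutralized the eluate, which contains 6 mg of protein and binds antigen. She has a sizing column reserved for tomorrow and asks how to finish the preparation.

She should put the eluate through Protein G in PBS at pH 7.2, save the flow-through for sizing, and inspect individual fractions before combining them.

**1. Why use Protein G on a product without an Fc?**

The missing Fc lets product pass while bovine IgG is trapped. That IgG can survive Protein L capture despite being listed as a nonbinder. Expect roughly nine-tenths removal, although evidence beyond one construct is lacking. She should measure IgG mass by ELISA before and after, and confirm product recovery.

**2. What could remain after sizing?**

Albumin–product complexes concentrate in the earlier fractions, including the dimer. A bovine kappa species of about 50 kDa elutes alongside monomer, even when the peak looks perfect.

**3. How does she choose fractions?**

She silver-stains about 500 ng of each on nonreducing 8% gels and compares reduced aliquots. Linked kappa chains drop to around 25 kDa, while product does not. After identifying albumin and product by blot, she combines the least contaminated monomer fractions and excludes the dimer shoulder.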